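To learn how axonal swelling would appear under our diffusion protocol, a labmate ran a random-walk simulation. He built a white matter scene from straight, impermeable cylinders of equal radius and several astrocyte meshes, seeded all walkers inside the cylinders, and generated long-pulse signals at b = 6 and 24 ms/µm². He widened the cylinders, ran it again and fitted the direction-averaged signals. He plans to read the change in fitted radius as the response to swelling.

The usual first choice is the spherical-mean fit, and it is sound here. It misleads when water in glial somas and thick processes contributes signal and inflates the radius, which is why tissue data need a cross-check against the spherical-variance radius. His astrocytes contain no walkers, and none can leave the cylinders, so they contribute nothing. He should keep fitting ln(√b × mean signal) against each shell's cylinder attenuation coefficient, take the slope as −r⁴, and attribute the change to the wider cylinders.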